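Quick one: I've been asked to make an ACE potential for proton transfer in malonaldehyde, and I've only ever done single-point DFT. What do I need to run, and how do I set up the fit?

You mostly need more single points, now with forces, on geometries covering the transfer.

- Optimize the enol minimum and symmetric transition state with PBE0/def2-TZVP. The best barrier estimate is about 4 kcal/mol, and DFT often undershoots, especially PBE.
- Sample with GFN2-xTB dynamics at 300 to 800 K, restraining the proton at points along the transfer.
- Label about 800 frames, holding out whole runs for testing.
- Run spin-polarized isolated atoms with the same settings (doublet H, triplet C and O). Using these as the energy zero, rather than the training mean, helps keep unsampled stretches uphill.
- Fit in ACEpotentials.jl with correlation order 3, degree 10 to 12, a 5 Å cutoff and Bayesian regression, supplying raw energies and those isolated-atom references.
- Check the barrier against DFT, run dynamics with 0.5 fs steps, then label any failures and refit.

Tunnelling matters here, so rates or splittings need instanton or path-integral methods, ideally with coupled-cluster corrections.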